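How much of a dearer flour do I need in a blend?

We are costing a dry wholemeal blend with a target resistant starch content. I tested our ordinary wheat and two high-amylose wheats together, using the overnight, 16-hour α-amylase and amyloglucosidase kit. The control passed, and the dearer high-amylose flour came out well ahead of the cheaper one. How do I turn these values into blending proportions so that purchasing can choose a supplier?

**Best answer:** Measure all three flours with a second pancreatic α-amylase lot before committing to either supplier. Wheat wholemeal can read twice as high with one lot as with another, although the kit control and purified starch hardly respond. Running your flours together does not remove this risk. Each can shift by its own factor, so the advantage you would be paying for might largely disappear.

Note both lot numbers and hold the other reagents constant. Use identical milling, at least three independent grain samples per wheat, and normal and high-amylose reference wholemeals alongside the control.

For each lot separately, calculate f = (T − B)/(H − B). Here f is the high-amylose fraction by dry mass, T is your target, B is the ordinary flour's value and H is the candidate's, all on a dry-weight basis. This assumes that contributions add, so assay the blend too.

If the same supplier is cheaper per tonne of blend under both lots, that supports your choice. Otherwise, give purchasing both costings. This check cannot tell you which lot is accurate.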